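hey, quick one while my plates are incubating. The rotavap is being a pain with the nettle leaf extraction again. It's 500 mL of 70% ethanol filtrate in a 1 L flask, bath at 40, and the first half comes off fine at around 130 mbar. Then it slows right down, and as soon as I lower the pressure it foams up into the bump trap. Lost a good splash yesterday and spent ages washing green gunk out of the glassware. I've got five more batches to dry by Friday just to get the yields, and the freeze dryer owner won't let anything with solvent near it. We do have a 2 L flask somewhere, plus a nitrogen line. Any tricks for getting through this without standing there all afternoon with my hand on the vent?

Use the 2 L flask. Most of the ethanol is gone by the time it slows, leaving a watery extract that foams easily, so headspace is your best defence. Spin at about 150 rpm and step down by 10 mbar every few minutes towards 50 to 60 mbar, since water at 40 °C won't boil until about 70. If you're only after yields, a 50 °C bath will speed things up. Empty the receiver first so the ethanol doesn't reboil and spoil your vacuum.

For Friday, though, I'd skip drying the whole lot. Record each batch's total volume, mix well, and dry duplicate 5 or 10 mL aliquots in tared dishes. Blow off the ethanol under nitrogen in the hood, then dry to constant weight at 105 °C, or cooler under vacuum if you have it, and scale up. All five batches can run together, and the rest can wait in the freezer.

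If you need all the solid, strip the ethanol from each batch, stopping before it foams, then ask whether the freeze dryer owner will accept it after a water top-up and a second strip. Failing that, feed the concentrate into the rotavap in 50 mL portions. Avoid antifoam, as it ends up in your yield.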